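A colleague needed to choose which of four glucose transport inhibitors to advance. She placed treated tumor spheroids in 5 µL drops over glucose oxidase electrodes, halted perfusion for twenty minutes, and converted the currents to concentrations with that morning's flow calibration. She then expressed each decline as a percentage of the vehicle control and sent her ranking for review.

The ranking should wait until the conversion has been checked. These sensors respond to the hydrogen peroxide their enzyme produces, which can collect in a stationary drop and hold the current up while glucose disappears. Uptake is then underestimated, and normalizing to vehicle need not cancel the error.

Repeat the protocol with an enzyme-free, hydrogel-coated electrode in every drop, leaving some drops without tissue. If that electrode stays comparatively quiet and the blanks read correctly after allowing for evaporation, her conversion is reasonable.

Otherwise, record for hours, since twenty minutes is unlikely to distinguish peroxide clearance from glucose loss. Obtain the clearance constant kP by halting a peroxide-only perfusion. Multiply background-subtracted current by the remaining volume fraction, V/V0, and fit a·exp(−kP·t) + c·exp(−kt). The tissue's rate constant is kS = k − kE. For thin coatings, the enzyme's share is kE ≈ S/(F·V0), with calibration slope S and Faraday's constant F.

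Rank the compounds by kS relative to vehicle. This assumes first-order uptake and has little validation, so confirm the leading candidate by assaying leftover glucose.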